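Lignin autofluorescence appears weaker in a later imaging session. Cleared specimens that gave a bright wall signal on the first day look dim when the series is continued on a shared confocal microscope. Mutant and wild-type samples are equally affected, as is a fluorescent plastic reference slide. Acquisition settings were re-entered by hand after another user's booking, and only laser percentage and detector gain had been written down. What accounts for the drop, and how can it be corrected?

The likeliest cause is an unrecorded acquisition setting that differs from the first session. The plastic slide is very stable, so its dimming places the fault in the microscope or its configuration, and laser percentage and gain are only two of the settings that determine brightness.

Open an original first-day file in the acquisition software and use its reuse or apply settings function, or read the metadata in Fiji with Bio-Formats. Compare the two sessions for the following:

- The pinhole may be smaller, which cuts the signal sharply.
- The emission window, dichroic or laser line may differ. Lignin is usually excited at 405 nm and emits broadly, so a narrow window loses much of the light.
- The detector, its mode, digital gain or offset may have changed.
- Accumulation may have been replaced by averaging, or the dwell time or bit depth altered.
- The objective may have a lower numerical aperture, or the zoom may differ.

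Reimage the reference slide with the restored settings at the same depth below its surface, and compare raw pixel values, since display scaling can mislead. If it matches the first day, continue the series.

If it remains dim, clean the objective and check the immersion medium and correction collar, which the software usually cannot restore, and allow the lasers 30 to 60 minutes to warm up. A persisting loss calls for the facility manager to measure power at the objective and check alignment, because the same percentage does not guarantee the same output.

For intensity comparisons, repeat the dim session, using fresh fields where possible. If that cannot be done, express each mutant relative to wild type from the same session. Raising the gain until the images look alike will not make them comparable. In future, load settings from a saved file and begin each booking with the reference slide.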